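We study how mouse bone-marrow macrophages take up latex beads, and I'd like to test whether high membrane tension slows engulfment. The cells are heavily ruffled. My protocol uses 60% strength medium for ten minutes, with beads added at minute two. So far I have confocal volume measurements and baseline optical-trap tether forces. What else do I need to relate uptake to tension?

Above all, you need tether forces during swelling. Ruffles can apparently release membrane at almost constant tension, so your enlarged cells may be no tighter, even if their baseline is low.

1. Calculate the required area as A/A₀ = (V/V₀)^(2/3). A volume ratio of 1.5 calls for about 30% extra. If the accessible reserve comfortably exceeds that, predict a force ratio near 1.0. The estimate is rough for spread cells.
2. Pull tethers from the same cells before dilution and during the uptake window, on your assay substrate. Repeat with an isotonic swap.
3. Decide what increase would matter, and gather enough pairs to exclude it if nothing changes. Check sensitivity with Arp2/3 inhibition.
4. Square the force ratio to obtain the apparent tension ratio, assuming constant bending rigidity.
5. If force is flat, dilute further until it climbs, confirming that cells stay intact.

Slower uptake alone could reflect altered shape or osmotic side effects. The expectation of flat force comes from neutrophil-like cells, and other groups' results are mixed, so let your macrophage measurements decide.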